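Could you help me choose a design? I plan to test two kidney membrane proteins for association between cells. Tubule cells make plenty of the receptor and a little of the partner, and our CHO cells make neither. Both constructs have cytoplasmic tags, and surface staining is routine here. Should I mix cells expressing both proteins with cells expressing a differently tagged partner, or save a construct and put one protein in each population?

Most people would ask whether the proteins reach the surface in hamster cells, but your staining will cover that.

I am more concerned that the cheaper design offers a protein without its usual company. Adjacent molecules often contribute contacts or maintain a working shape, so minimal substitutes tend to understate binding. Beads coated with a malaria protein need far more antibody to be engulfed than live parasites do, possibly because they lack the dense native coat, although handling may contribute.

Your counterpart of the bead is the receptor-only cell. Even the small amount of partner in tubule cells might be what lets the receptor hold a copy from next door. I can't say that your pair behaves this way, but if it does, you would reject a real complex.

Take the first design. Give the bait cells receptor plus HA-tagged partner, and the neighbours V5-tagged partner. Mix about 24 hours after transfection, co-culture for 48, precipitate the receptor and blot for V5. HA won't answer the question, because it can come from the same cell. The V5 signal, relative to recovered receptor, must exceed empty-vector neighbour and combined-lysate controls, with nothing recovered when bait is omitted. Run the cheaper mix alongside to learn whether the bait cell's own partner is required.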